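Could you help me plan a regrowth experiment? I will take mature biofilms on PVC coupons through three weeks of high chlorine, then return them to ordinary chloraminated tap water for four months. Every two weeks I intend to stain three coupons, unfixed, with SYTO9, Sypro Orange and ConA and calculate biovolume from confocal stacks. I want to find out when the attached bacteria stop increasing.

Cut every coupon in two, and let cell counts and ATP date the end of growth. In one chloraminated supply, with your stains and mainly at high biomass, large clusters can look hollow and biovolume can miss high cell numbers. You could therefore declare a plateau while your bacteria are still multiplying.

Sonicate one half for 3 minutes in 50 mL of filtered, dechlorinated tap water. Scrape it, rinse with 10 mL, and sonicate the scraper for 1 minute in 5 mL. Pool the liquids, then measure intracellular ATP and count total and intact cells by flow cytometry. Express each per square centimetre. Keep handling uniform, since lysis, clumps and extracellular DNA can bias the results.

Image the other half, looking at vertical sections through its biggest clusters. Whether biovolume falls short through poor dye entry or through matrix recovering more slowly than cells is unsettled, but counts and ATP reveal the increase either way.

Call regrowth finished when those measurements level off, even if biovolume flattened weeks earlier.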